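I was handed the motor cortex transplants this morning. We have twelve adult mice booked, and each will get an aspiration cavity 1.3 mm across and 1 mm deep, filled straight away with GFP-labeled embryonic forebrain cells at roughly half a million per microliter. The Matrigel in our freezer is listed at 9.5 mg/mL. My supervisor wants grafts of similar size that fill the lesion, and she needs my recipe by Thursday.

My instinct is half Matrigel, just to be safe. But even a third or a quarter tends to give erratic grafts with gaps against the host, so extra buys me no safety. I'll resuspend in 10 µL Matrigel per 40 µL cold medium and wait 10-30 minutes before coverslipping. That makes 1.9 mg/mL, below firm-gel guidance, yet it should set with crowded cells in a cavity. Going to 1:5 might improve vessels but would probably cost area. Experience elsewhere is mixed, so I'll try our lot at 1:3, 1:4 and 1:5 and inspect fill after two weeks.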